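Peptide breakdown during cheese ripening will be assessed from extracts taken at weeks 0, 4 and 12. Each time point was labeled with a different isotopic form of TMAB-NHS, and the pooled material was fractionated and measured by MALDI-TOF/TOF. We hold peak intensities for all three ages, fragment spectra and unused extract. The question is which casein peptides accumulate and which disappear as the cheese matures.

Most analysts would first normalize the channels and plot every peptide against time. Here, however, each age has its own reagent preparation, whose impurities may iodinate Tyr and His or cyanylate Cys. Such losses at week 12 would resemble breakdown, and losses at week 0 would resemble accumulation. One scaling factor per channel cannot fix an error that affects only some sequences.

Our search will therefore include one or two iodines on Tyr and His (+125.897 and +251.793 Da) and cyanylation of Cys (+24.995 Da). Most importantly, no peptide containing these residues will enter the time course. The rule applies by sequence, since the normally tagged peak shrinks whether or not we detect its altered counterpart. For all other peptides, we will divide each later intensity by the week 0 intensity and confirm the trend with the tags reordered.

It is not established that all TMAB batches behave this way. We will check ours by splitting one extract among the three tags, and readmit the omitted peptides only if the channels agree and side products are negligible. Otherwise, following them will require label-free measurement.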